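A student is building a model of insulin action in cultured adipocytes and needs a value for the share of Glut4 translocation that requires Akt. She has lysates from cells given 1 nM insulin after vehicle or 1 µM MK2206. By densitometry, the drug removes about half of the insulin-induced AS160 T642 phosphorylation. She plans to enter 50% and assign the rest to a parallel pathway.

**1. Do her data support that value?**

They do not. Glut4 movement can be entirely blocked while much of this phosphorylation remains, so the true share could approach 100%. Her parallel pathway might explain a response that never happens. Adding drug until the band disappears would overshoot the dose she needs.

**2. What should she measure instead?**

She should titrate MK2206 against surface staining of HA-Glut4-GFP in unpermeabilized cells. Using background-corrected HA/GFP, she calculates R = (insulin with drug − drug alone) / (insulin with vehicle − vehicle alone). She then selects the lowest dose that puts R below a preset tolerance, such as 0.05. The inhibited share is 1 − R.

**3. When can she attribute that share to Akt?**

She can do so once the resistant mutant Akt2-W80A, expressed near endogenous levels, restores normal translocation at that dose without altering the drug-free response. The value applies only to her cells and insulin concentration. Because evidence across laboratories is mixed, she should also plot R against band intensity to see whether they diverge in her system.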